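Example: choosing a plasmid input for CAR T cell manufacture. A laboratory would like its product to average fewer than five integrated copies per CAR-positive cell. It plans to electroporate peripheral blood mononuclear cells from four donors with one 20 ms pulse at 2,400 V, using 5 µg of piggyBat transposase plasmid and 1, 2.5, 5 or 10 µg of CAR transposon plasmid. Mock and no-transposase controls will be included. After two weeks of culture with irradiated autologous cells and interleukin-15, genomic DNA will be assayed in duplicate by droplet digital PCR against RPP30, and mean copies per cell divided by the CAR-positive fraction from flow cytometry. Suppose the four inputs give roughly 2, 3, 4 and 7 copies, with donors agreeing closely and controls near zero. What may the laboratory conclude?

Droplet digital PCR averages copies over all cells, so dividing by the CAR-positive fraction estimates copies per positive cell. Plasmid input might also alter transfection efficiency, but that division already accounts for how many cells were modified, and greater delivery into each cell is part of the dose effect the laboratory wants to measure. The near-zero no-transposase control shows that leftover plasmid contributes little.

The laboratory may conclude that copy number rises with input, and that 1, 2.5 and 5 µg meet its target under these conditions, while 10 µg does not. The highest acceptable input tested is 5 µg, at about four copies, with 2.5 µg offering more margin.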